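A spin through a density gradient is enough to make neutrophils shed some myeloperoxidase. Blood analysers that identify them by this enzyme then call some of them monocytes, so a good preparation appears to be short of neutrophils.

Microglia, the brain's immune cells, are commonly collected by their surface protein CD11b. When they develop without the actin regulator Arp2/3, a subset loses much of it, for unknown reasons, and standard sorting risks discarding the most altered cells. The shared pattern is that disturbed cells lose their identifying label.

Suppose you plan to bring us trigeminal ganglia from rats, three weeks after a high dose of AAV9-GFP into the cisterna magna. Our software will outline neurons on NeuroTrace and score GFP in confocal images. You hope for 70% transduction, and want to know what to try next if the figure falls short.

Before raising the dose, ask whether the treatment could affect the label that selects your cells. NeuroTrace stands where the enzyme and CD11b stood, and your strongest expressers may be the ones overlooked. Transduction would read low, and extra vector could worsen unnoticed injury.

In mouse spinal ganglia, high-dose intrathecal AAV9-GFP leaves some very bright neurons NeuroTrace-negative, and others are replaced by satellite cell nodules. Mouse trigeminal lesions are milder, and your rats need their own check.

We recommend re-examining the images first. Overlay the outlines on unsaturated GFP, add missed positives with neuronal shape and a nucleus to both the positive and total counts, and report both percentages. Have adjacent hematoxylin and eosin sections graded blind for mononuclear cells and nodules. Consider more vector only if additions are rare and the tissue looks healthy.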